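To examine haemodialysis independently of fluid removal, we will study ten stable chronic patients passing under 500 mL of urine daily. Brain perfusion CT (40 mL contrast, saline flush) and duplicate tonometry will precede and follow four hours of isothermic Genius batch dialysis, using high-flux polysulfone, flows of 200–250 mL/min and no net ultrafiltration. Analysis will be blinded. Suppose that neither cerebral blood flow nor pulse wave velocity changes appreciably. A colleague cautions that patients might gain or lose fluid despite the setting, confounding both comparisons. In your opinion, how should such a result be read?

For this null result to be wrong, dialysis would have to alter cerebral flow or arterial stiffness while something unseen cancelled the change. The colleague's candidate is a fluid imbalance hidden behind a zero setting. In a conventional machine, small balancing errors can accumulate across tens of litres of dialysate. Genius, however, draws fresh dialysate from, and returns spent dialysate to, one rigid, completely filled, closed tank. Since liquid is practically incompressible, appreciable net removal requires fluid to leave through the ultrafiltration outlet. High-flux polysulfone permits filtration and backfiltration along the fibres, but the closed circuit forces these to balance. A hidden shift approaching a litre would need a conspicuous fault.

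The tank cannot account for fluid entering by other routes. Contrast, flush, priming saline and washback add roughly a few hundred millilitres, partly offset by insensible loss and urine, which averages under about 85 mL in four hours here. Contrast also draws some water into plasma, but that brief effect accompanies both scans. The remainder is small beside the two or three litres often removed in routine treatment. To mislead, it would have to cancel substantial effects on both an autoregulated cerebral circulation and pulse wave velocity, which is unlikely. Weights before and after, with intake recorded, would document the balance.

The result should therefore be read as it stands: four hours of isothermic dialysis without net ultrafiltration produced no appreciable before-to-after change in either measure in these stable patients. Unintended fluid transfer is not a persuasive explanation with this equipment. The finding does not exclude small effects within the confidence intervals or transient changes during the session, and it does not by itself prove that fluid removal causes the changes seen in ordinary dialysis.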